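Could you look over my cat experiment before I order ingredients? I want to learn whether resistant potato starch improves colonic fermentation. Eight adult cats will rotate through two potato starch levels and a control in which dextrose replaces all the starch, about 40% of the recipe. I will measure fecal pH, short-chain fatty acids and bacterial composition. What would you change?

Replace the dextrose with pregelatinized starch, and pilot that control for tolerance. In dogs, similar sugar loads can cause diarrhea, probably by drawing water into the gut. The accompanying high pH, low fatty acids and shifted bacteria make any starch diet look beneficial.

Reports are mixed and cats may differ, so check stool scores, fecal dry matter, intake and weight yourself before interpreting fermentation. Estimate the starch effect only among tolerated diets. If both potato levels look alike and only a loose-stooled control stands apart, diarrhea is the likely explanation.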